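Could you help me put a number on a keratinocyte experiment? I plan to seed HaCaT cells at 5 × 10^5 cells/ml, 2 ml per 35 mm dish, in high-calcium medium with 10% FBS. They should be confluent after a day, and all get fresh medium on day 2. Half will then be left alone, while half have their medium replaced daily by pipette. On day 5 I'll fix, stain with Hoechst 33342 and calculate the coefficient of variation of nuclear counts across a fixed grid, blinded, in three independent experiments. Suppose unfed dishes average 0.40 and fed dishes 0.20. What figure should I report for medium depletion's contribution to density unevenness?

Let's follow the nuclei from dish to number. We seed a million cells on roughly 9 cm², or about 1,100 per mm². Both groups are treated alike through day 2. After that, cells can divide, move, pile up or detach, while the unfed ones spend three days in the same 2 ml, ample time to deplete it.

Could pipetting itself even out the fed sheets? To halve the coefficient of variation, it would have to strip or rearrange dense patches across much of the dish. In high calcium, HaCaT cells are firmly anchored and joined by adherens junctions and desmosomes, so gentle exchange mostly removes floating cells, which both groups lose during staining anyway. A stray jet would leave a hole and raise the variation. Removing and returning the same medium would test this, but we shouldn't expect it to change the answer.

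Next we fix, stain and count. Fed dishes will probably hold more cells, which lowers relative counting noise. At roughly 200 nuclei per square, though, random scatter gives a coefficient of only about 0.07, and removing it in quadrature leaves 0.39 and 0.19. Overlapping nuclei could be missed in dense patches, but that would tend to understate the unfed pattern.

So we report a difference of 0.20 in the coefficient of variation, with its interval across the three experiments: unevenness doubles without feeding, or daily feeding cuts it by 50%. Depletion here means spent medium as a whole, including lost serum factors and nutrients and accumulated waste.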